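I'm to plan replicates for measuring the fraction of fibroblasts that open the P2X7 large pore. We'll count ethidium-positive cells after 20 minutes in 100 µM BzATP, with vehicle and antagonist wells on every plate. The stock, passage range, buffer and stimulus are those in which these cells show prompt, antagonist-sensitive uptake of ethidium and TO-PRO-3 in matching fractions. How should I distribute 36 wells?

Damaged cells will stain regardless of stimulation, but the vehicle wells measure that background. What makes me pause is using a small dye to report a large opening. An undemanding marker inflates success if it can appear without the full function, as when corneal epithelial cells admit ethidium but exclude the larger TO-PRO-3.

That requires the two to part company. In these fibroblasts, under these very conditions, they agree. The pore is already validated, so ethidium alone is a reasonable readout and I needn't spend wells on another dye.

I'll run four independent cultures on separate days, each with triplicates of vehicle, BzATP, and BzATP plus antagonist. I'll average the triplicates and report the ethidium-positive fraction above vehicle, with its spread across the four cultures.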